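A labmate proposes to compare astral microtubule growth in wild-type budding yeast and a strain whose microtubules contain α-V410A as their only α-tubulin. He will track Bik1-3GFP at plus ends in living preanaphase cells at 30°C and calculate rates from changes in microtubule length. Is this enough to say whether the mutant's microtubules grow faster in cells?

The standard approach is to measure mutant and wild type under identical conditions, and its weakness shows up with purified protein on seeds. There, an active mutant that favors assembly can yield no usable growth at wild-type concentrations. Informal evidence suggests that pure V410A gives none even when diluted well below them. In that assay, one would run a dilution series and, if nothing grew, turn to an equal mixture with wild type.

His measurement, however, takes place in living cells, where V410A already builds microtubules as the sole α-tubulin. There are no artificial seeds to extend and no working concentration to choose. The growing ends he needs are there to be tracked, so the difficulty does not apply.

He should image both strains in the same medium and at the same frame interval, fit length against time during growth phases, and compare rates across independent cultures. The result will describe growth in cells, with associated proteins present, which is exactly what he is asking about. He should proceed with the direct comparison.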